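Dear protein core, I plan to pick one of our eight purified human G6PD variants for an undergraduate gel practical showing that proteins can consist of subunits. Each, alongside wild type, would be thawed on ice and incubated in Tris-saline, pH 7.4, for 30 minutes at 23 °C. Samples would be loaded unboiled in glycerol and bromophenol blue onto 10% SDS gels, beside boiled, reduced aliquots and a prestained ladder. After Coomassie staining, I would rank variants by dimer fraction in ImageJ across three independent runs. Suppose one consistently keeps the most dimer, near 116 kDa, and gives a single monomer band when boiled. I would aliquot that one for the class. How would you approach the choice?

Let's start with how much detergent the protein meets. The loading mix has none, but ordinary running buffer contains about 1 µg of SDS per microliter. A few micrograms of G6PD binds roughly 1.4 times its own mass, so SDS will be in excess soon after the current starts. We might expect every dimer to fall apart during the run, but the supposed result shows that, for this variant, enough survives to see.

Next we can compare the incubation with the separation. Thirty minutes may not bring monomers, dimers and tetramers to equilibrium, and roughly an hour in the gel will change their proportions again. The ranking may therefore reflect resistance to SDS more than dimer abundance in solution. That would matter if we were measuring affinity, but we want a visible dimer on this kind of gel, which is exactly what the screen selects for.

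Could the upper band mislead the students? Partly folded proteins migrate irregularly and prestained markers are approximate, so 116 kDa is a rough assignment. Still, a reproducible band near twice the monomer mass, collapsing to one monomer band on boiling and reduction, argues against a contaminant or random aggregation. A disulfide might help hold the pair together, but the lesson that proteins can contain separable chains would stand. As for sensitivity, even a fifth of a 2 µg load is 400 ng, comfortably above a rough Coomassie limit of 100 ng. Thawing and time on the bench are already part of the test.

I would go ahead as planned and aliquot the variant that consistently keeps the most dimer. I am fairly confident that the risk of a failed or misleading demonstration is low, because the selection rehearses what the class will do.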